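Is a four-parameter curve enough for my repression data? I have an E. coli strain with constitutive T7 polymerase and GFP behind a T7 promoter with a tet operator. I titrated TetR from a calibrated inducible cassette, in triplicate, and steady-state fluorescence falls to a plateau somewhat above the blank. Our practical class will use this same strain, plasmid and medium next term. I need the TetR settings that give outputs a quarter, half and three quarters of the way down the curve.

Curves like yours arise because repressor competes with polymerase at the promoter, lowering output until only background and a residual leak remain. For T7 promoters, that leak is proportional to drive, which is polymerase level divided by the core's activation constant. This causes trouble when someone carries a fitted floor to a different core or polymerase level, and then the leak needs its own drive-dependent term.

Your class will use the same promoter in the same constitutive strain and medium. Drive does not change, so the leak is a constant, and the ordinary curve is right. Go ahead as follows.

1. Convert each inducer dose to relative TetR level, R, using your calibration. Keep the replicates as separate points, and treat the blank consistently throughout.

2. Fit G = F + (U − F)/[1 + (R/K)^n]. Here U is unrepressed output, F is the floor, K is the TetR level at the midpoint, and n is the steepness. Leave F free, since your plateau is above the blank.

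3. Fit on log fluorescence if the scatter grows with the signal, and inspect the residuals at both ends. Check in your calibration that TetR is still increasing across the plateau, so that F is not just the point where the inducer stopped working.

4. For a fraction f of the way down, calculate R = K[f/(1 − f)]^(1/n). Your three settings are K × (1/3)^(1/n), K, and K × 3^(1/n).

5. Convert those values back to inducer doses, and run them once with the growth time and instrument settings that the students will use.

Label the parameters with the strain, plasmid and medium, since they describe that combination. Splitting F into background and leak would not alter any of your three doses, so you need no polymerase titration or additional cores for this job.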